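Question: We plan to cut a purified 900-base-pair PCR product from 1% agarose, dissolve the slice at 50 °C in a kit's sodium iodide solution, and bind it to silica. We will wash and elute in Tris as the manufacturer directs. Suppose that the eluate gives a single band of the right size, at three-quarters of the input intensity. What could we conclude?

Model answer: Heat followed by capture on a surface raises the question of whether the material will come off again. Proteins taken through an iodide melt often apparently do not, possibly because they oxidise and crosslink, and they need a thiol added before heating.

That difficulty requires protein as the material being recovered. This slice contains DNA, for which the kit was designed. DNA binds silica in concentrated chaotropic salt and is readily released in mildly alkaline, low-salt buffer.

We could conclude that the extraction worked normally, with about 75% recovery. The fragment can go on to ligation or sequencing, and later slices can follow the same instructions.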